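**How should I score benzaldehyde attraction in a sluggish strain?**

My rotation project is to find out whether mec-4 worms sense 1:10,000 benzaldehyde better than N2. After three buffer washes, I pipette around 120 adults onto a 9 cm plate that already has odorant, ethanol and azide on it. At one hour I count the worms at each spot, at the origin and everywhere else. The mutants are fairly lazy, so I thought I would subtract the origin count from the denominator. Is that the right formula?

**Accepted answer**

The most useful change is to put the benzaldehyde down later. After washing, mec-4 worms stick together for about 15 minutes. N2 spends that quarter of your assay navigating while the odorant evaporates and spreads. Subtracting the origin count does nothing for mutants that left late, and simply running longer won't give them the fresh gradient either. You could miss the very improvement you are looking for.

Treat both genotypes as follows.

1. Put the washed worms in the middle of an unseeded plate with nothing spotted on it, and draw off the spare liquid.
2. Let them sit for 15 minutes, then check under the microscope that the clumps are gone. If a pilot shows that the mutants take longer, give N2 that longer wait too.
3. Pipette 1 µL of diluted benzaldehyde on one side and 1 µL of ethanol on the other.
4. Five minutes after that, add 1 µL of 1 M sodium azide to each. Having it there from the beginning could paralyze worms that had nothing to smell yet.
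5. Hold every plate at 18–22°C for an identical time of more than two hours. A warmer room can shift the results considerably.
6. Count the paralyzed worms in one stereomicroscope field centered on each spot.

Your index is (odor − control) / (odor + control). Putting worms that reached neither spot in the denominator would push a lazy strain toward zero. Do report the fraction trapped, because a few worms make an unreliable index. Include ethanol-only plates, which should come out near zero, and try several dilutions.

If the clumps never break up, cross-check without washing. Pick about 20 worms to an empty plate to shed food, then to a 6 cm assay plate, and expect noisy numbers.

The timings rest on experience with one allele, and the azide delay may not be optimal. The bias itself is inferred, but you could measure it by running both schedules side by side with identical scoring.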